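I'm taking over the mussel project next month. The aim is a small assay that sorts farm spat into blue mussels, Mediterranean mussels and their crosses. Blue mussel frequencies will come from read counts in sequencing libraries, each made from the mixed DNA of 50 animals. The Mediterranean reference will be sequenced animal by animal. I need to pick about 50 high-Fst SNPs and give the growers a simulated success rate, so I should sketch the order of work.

Read counts from a mixture carry error from unequal DNA contributions and read sampling, and independent random error raises expected Fst. My simulation could therefore flatter the assay. I can't borrow the size of the effect from array work, so I'll measure it by genotyping one library's animals separately at the chosen SNPs, then calculating Fst both ways against the Mediterranean reference.

If the library's value is no higher, I need no adjustment. If it is higher, or the extracts are gone, I'll try a cautious second set of blue mussel frequencies. I'll substitute 0.025 for zeros and 0.975 for ones. Then I'll swap each frequency f for the first Beta(200f, 200(1 − f)) draw that narrows its distance from the Mediterranean value. I'll confirm that simulated parental Fst falls by at least the gap, using about 7% as a fallback, and shrink the 200 if necessary.

I'll simulate spat from each set, and separately from beds unused in picking SNPs. The growers get the assay if all runs pass. If it passes only without the shift, I'll genotype the parental animals individually and reassess.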